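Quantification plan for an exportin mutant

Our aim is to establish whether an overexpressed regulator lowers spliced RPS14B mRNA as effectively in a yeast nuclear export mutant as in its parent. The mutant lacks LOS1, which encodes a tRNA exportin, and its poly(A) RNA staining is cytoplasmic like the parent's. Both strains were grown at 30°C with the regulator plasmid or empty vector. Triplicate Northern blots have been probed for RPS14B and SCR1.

The standard comparison applies. When mRNA export is blocked, the nuclear exosome can deplete the control and hide repression, which calls for rrp6Δ and a harvest with ample spliced signal. That remedy has mixed support across labs and needs checking on each target. Our mutation affects tRNA export, and mRNA still reaches the cytoplasm, so we will leave RRP6 intact.

We will check that bands are within the linear range and divide spliced RPS14B by SCR1 to obtain S. We will then calculate 1 − S(regulator)/S(empty vector) within each strain and compare the estimates across replicates.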